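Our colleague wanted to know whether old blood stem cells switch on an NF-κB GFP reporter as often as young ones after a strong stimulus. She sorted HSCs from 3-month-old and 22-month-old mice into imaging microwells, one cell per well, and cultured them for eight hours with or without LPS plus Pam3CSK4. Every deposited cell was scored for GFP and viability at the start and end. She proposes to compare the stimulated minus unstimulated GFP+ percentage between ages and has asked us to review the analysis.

Her analysis is appropriate. A reporter percentage can mislead when it stands in for basal signaling among cells identified by their surface markers at harvest. Weak chronic activity may go undetected, and strongly activated old HSCs may differentiate and leave the gate before anyone counts them. The percentage can then fall while signaling rises, so endogenous readouts and tests of cell fate are needed.

Here, the cells were identified before stimulation, and every one was scored afterward. A cell that responds and starts to differentiate is still in its well and still counts. She is also asking about detectable induction by a strong stimulus, so her conclusion does not depend on seeing faint basal activity.

She should go ahead. For each mouse, she should divide GFP+ cells by cells deposited in each condition, subtract the unstimulated percentage from the stimulated one, and compare those differences between ages. The mouse is the unit of replication, and viability should be reported alongside. The result can be read directly as reporter inducibility in the sorted HSCs.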